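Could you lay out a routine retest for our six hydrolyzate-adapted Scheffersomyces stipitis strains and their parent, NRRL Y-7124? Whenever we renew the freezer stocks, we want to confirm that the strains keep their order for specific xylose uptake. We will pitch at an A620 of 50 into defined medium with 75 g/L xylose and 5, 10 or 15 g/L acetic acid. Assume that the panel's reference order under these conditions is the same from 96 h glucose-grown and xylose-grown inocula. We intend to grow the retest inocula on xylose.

Your xylose preculture is all this job needs. Inoculum sugar matters when you screen uncharacterized hydrolyzate-adapted strains in dense cultures with acetic acid, where glucose-grown and xylose-grown cells can favor different strains and either alone can miss about half of the improved ones. Your panel has the same order both ways at your working density and acid levels. A second preculture would double the flasks without changing your decision.

1. Revive all six strains and the parent from the new stocks. Include the parent every time, so that you can tell a generally slow run from a change in one strain.

2. Grow each in defined medium with 150 g/L xylose at pH 6 and 25°C for 96 h. Keep that harvest time, since your reference order applies to cells of that age. Note the residual sugar and ethanol as a record of their condition.

3. Collect the cells and pitch at an A620 of 50 into your 75 g/L xylose medium at pH 6.0, with each of the three acid concentrations. Seven strains at three levels make 21 flasks per replicate.

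4. Sample xylose and biomass on the same schedule for all flasks. Over an interval in which xylose is still available, divide the xylose consumed by the mean biomass and the elapsed hours to get specific uptake.

5. Average each strain's rates over the acid levels, and divide by the parent's average from the same run.

6. Compare the resulting order with the reference, treating neighbors that differ by less than the replicate scatter as tied. If a strain clearly moves, repeat it beside a vial of its previous stock.

Accept each new stock that holds its place, and keep the single xylose preculture as the standard for this panel.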